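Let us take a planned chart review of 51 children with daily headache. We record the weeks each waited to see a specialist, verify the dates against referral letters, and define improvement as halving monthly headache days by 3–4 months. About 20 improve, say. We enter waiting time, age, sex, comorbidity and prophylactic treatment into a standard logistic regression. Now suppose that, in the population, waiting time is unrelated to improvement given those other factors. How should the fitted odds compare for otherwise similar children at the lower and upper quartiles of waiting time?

Your waiting times start as dates, and checking them against referral letters removes most recording error. Headache counts then become a yes or no, which discards information but creates no association by itself. Children can also drop out before reaching your dataset, though to manufacture an effect that loss would have to depend jointly on waiting time and outcome. Nothing you describe suggests it does.

The regression is where exaggeration could enter. About 20 improvements across five predictors gives four events each, and ordinary logistic regression then tends to push coefficients away from zero, by roughly 10 to 20%. However, that bias mainly scales an existing effect, and your true waiting-time coefficient is zero. It widens the scatter without favouring either direction appreciably. A rare comorbidity could cause separation, but that would chiefly affect its own coefficient, and Firth's correction would handle it.

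Finally, the coefficient is multiplied by the interquartile gap. With 20 improvers and 31 others, its standard error is roughly 0.3 per standard deviation of waiting time. Quartiles lie about 1.35 standard deviations apart for a fairly symmetric distribution, giving an error of roughly 0.4 to 0.45 in the log odds ratio after adjustment.

You should therefore expect about equal fitted odds at the two quartiles, with an odds ratio centred on 1. Your particular sample could easily give 0.7 or 1.5, and roughly 95% of such samples would fall between 0.4 and 2.5. The confidence interval will usually include 1, while remaining too wide to exclude a moderate effect.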